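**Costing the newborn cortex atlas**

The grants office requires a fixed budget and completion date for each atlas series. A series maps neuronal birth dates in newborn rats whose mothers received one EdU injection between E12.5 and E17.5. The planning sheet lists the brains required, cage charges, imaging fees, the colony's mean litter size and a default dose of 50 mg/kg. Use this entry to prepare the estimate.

The sheet pairs 50 mg/kg EdU with an untreated litter average, so it may understate both cost and time.

1. Reset the dose to 25 mg/kg, because higher single doses can reduce births, whereas 10 to 25 mg/kg labels neurons well with little loss.
2. Cost the dams assuming nearly normal litters, plus a margin for variation. Buying around toxicity is expensive, since losing a quarter of the pups would require a third more dams.
3. Check early births against colony records before committing to a date, because the threshold is approximate.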